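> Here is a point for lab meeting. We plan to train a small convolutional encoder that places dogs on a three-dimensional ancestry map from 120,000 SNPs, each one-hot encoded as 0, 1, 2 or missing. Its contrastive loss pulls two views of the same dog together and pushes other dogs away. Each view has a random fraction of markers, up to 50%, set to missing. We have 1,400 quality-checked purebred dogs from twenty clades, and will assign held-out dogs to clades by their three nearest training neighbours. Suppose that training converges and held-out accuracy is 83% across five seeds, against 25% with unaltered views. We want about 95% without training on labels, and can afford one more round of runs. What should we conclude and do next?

The rise from 25% to 83% shows that the construction of views matters greatly. It does not show that more masking will supply the remaining twelve points.

Contrastive learning was developed largely on images, where cropping and colour distortion remove or falsify the incidental details that identify a picture, leaving its content as the easiest thing to match. Masking genotypes does much less. Even when both views lose half their markers, about 30,000 remain visible in both, and every one agrees exactly. Purebred dogs are also known to have long stretches of linked markers, so much of what is hidden is redundant. Moreover, missing has its own input channel, which tells the encoder precisely where the damage is. Every visible genotype can be trusted, so the network may match views through individual peculiarities that transfer poorly to new dogs.

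Other explanations look weaker. Convergence and five seeds argue against short training or bad luck. A mismatch between masked training dogs and intact test dogs is unlikely, because the random fraction includes nearly intact views. Three dimensions may constrain the map, but they have room for twenty separate clusters. Pushing apart dogs of the same clade is a real cost, although it should do most harm when individuals are easy to distinguish, which points back to the views.

The useful change is therefore corruption that the encoder cannot see. Changing some genotypes to other valid values makes single markers unreliable, while ancestry, spread across thousands of allele frequencies, should survive. One-allele steps, from a homozygote to a heterozygote or the reverse, achieve this without labels. Too much noise could blur related clades, so the rate should be chosen on a validation split of the training dogs.

Improvement seems more likely than not, though reaching 95% is uncertain. The final round should keep the encoder, loss and masking, add independent genotype changes to each view at random rates capped at about 10%, 30% or 60%, and compare the selected setting with the existing 83% on the held-out dogs.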